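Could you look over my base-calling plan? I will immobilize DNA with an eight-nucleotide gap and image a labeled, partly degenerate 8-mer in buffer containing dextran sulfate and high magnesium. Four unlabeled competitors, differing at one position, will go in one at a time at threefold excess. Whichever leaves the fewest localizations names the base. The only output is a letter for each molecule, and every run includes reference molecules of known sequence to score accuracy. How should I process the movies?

A localization is recorded for each frame in which a bound probe is detected, so your totals reflect how often probes arrive multiplied by how long they stay. A matched competitor lowers that total much more than one with a single mismatch.

The two factors need separating when someone wants a lifetime or a rate. In gaps and buffers like yours, matched competitor can shorten measured dwells without a designed toehold, and a model that allows only blocking of empty gaps then overestimates them. The evidence is limited and results differ between labs, so anyone reporting kinetics should check dwells with and without competitor.

Your output, however, is a letter, and its accuracy is scored against known sequences. Rarer visits and shorter visits both lower the count for the matched competitor, so either leads to the same call.

Process the movies as you intended. Sum each molecule's localizations over equal imaging periods, find the competitor with the lowest total, and call the base complementary to its variable position. Report accuracy from the references, and leave out dwell fitting.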